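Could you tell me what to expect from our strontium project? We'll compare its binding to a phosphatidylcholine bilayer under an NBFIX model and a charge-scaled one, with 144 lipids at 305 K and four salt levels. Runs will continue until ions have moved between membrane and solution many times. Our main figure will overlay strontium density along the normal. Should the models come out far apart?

With divalent ions people first fear poor sampling, but your stopping rule deals with that.

I'm more concerned that the figure shows where things are, while your claim is about what state they're in. If two states occupy one region, the measurement pools them, and the interesting one looks too abundant. Cell biologists meet this when small vesicles stay in a supernatant after spinning, and the proteins enclosed in them are reported as free in the cytosol.

Your mixed fraction is the headgroup layer. It holds plenty of water, so it can house fully hydrated strontium alongside strontium coordinated to lipid. Your curves may therefore be close, and you could declare the models equivalent when they bind quite differently.

With calcium on this lipid, NBFIX suppresses direct contact and binds far fewer ions than charge scaling, yet the profiles can be similar. I suspect the same for strontium, though the size and direction will depend on your parameters.

To find out, make contacts the main figure. In each model, take the first minimum of the strontium–oxygen radial distribution function as the cutoff, rather than borrowing calcium's 0.325 nm. Count ions within it of any phosphate or carbonyl oxygen, once each, then average and divide by 144. Plot that against bulk concentration, taken as 55.5 M times the ion-to-water ratio farthest from the bilayer.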